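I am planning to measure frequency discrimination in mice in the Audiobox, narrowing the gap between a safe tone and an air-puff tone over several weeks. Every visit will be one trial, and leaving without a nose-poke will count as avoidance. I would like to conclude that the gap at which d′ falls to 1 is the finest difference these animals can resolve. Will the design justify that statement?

Mice make many very brief, pokeless visits even before any punishment. Counting these raises false alarms and thresholds relative to excluding them, so your single figure cannot establish that limit.

Plot pre-conditioning durations. If there is a distinct brief peak, put the cutoff there and drop all visits at or below it, regardless of tone or response. Check each tone's brief pokeless share against its pre-conditioning level, since an increase suggests real avoidance and filtering need not improve accuracy. Present both thresholds, with the fraction dropped per tone.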